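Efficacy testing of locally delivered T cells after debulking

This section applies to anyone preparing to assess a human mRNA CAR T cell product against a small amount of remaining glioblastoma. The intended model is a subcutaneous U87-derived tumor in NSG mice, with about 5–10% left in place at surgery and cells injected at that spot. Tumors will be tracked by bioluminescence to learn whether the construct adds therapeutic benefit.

Use two doses of briefly expanded cells, and assess early tumor burden against mock cells from the same donor. Counting remissions at a month tells you little, since unexpanded T cells need no CAR to eliminate most or all of these tumors.

1. Activate and expand CAR, mock and irrelevant-CAR preparations for about five days. This cuts background remission, although about half of control tumors will still disappear.
2. Deliver mRNA one day ahead of injection, because expression is transient.
3. Randomize animals with matched remnants, so that differences in surgery don't pass for treatment effects.
4. Inject on day 0, at surgery, and on day 5. Controls on this schedule begin regressing at about day 8.
5. Image repeatedly on days 2–8 and compare log signal with both controls. Cells carrying three tumor-targeting mRNA CARs shrink tumors in this interval, though the timing isn't established for other constructs.
6. Keep the animals on study afterward, because relapses, delayed responses and lasting benefit show up later. Include both the early comparison and the late outcomes in your report.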